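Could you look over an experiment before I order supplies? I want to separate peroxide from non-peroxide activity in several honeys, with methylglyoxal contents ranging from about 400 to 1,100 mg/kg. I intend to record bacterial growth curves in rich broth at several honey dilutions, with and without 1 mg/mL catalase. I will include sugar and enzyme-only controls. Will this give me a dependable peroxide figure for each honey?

What stands out is that you are pairing 1 mg/mL catalase with honeys rich in methylglyoxal (MGO). That much catalase usually shortens the delay from reagent MGO in broth, with no honey present. The rescue is generally partial, and your enzyme-only control cannot show it. Assigning every recovered hour to honey peroxide could therefore overstate its role.

Here is how I would proceed.

1. Dilute each honey to 1–32% w/v and prepare matching reagent MGO. The concentration in mg/L is the honey's content in mg/kg multiplied by its percentage and divided by 100. A 400 mg/kg honey at 8% needs 32 mg/L.
2. Run replicates of honey and MGO with and without catalase. Keep your sugar and enzyme-only controls, and include untreated cultures.
3. Inoculate at 1,000 CFU/mL and measure absorbance at 595 nm every hour for 24 hours.
4. Compare times to 10% of maximal absorbance at doses where growth is late but still occurs.
5. Call the hours catalase removes from the honey delay H, and those it removes from the matched MGO delay M.
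6. If M lies within replicate scatter, subtract nothing. Otherwise, give peroxide a range from H minus M, floored at zero, up to H.

Is this sure to give the right answer? No. The controls will detect a rescue of reagent MGO, but they will not identify its cause or prove that it happens within honey, which is still unsettled. The range is the first correction to try and has not been validated. It assumes that delays add and that the reagent mimics MGO in honey, whereas manuka potency does not strictly track MGO content.

If your organism is Pseudomonas aeruginosa, delay is a poor readout, so compare minimum inhibitory concentrations while keeping the MGO controls.

Add reagent MGO to your order, publish any rescue alongside each honey, and present H as an upper estimate.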